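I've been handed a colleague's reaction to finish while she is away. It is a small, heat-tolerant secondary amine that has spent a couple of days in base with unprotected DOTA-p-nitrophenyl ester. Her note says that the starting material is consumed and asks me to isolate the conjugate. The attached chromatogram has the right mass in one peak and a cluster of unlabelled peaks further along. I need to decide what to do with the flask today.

My instinct is to cut out the correct peak, but that could waste conjugate still carrying one to three extra p-nitrophenyl groups. I'll check the cluster for masses 121.02, 242.04 and 363.06 above the product. If any match, I'll stir the mixture at 70 °C for about 3 hours, before evaporating or acidifying, because those groups come off in warm base. Then I'll confirm by LC-MS that the cluster has gone and the product has grown, and only then run the HPLC. If none match, I'll purify without heating.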